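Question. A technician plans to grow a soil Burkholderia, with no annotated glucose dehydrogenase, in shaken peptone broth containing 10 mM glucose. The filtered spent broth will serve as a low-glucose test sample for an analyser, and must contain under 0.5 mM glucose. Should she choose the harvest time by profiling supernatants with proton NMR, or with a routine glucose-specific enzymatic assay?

Model answer. Following one compound's disappearance is risky when the whole loss is credited to a single process, since other processes may share in it. Burkholderia can oxidize glucose to gluconate even without an annotated enzyme, leaving most of the carbon in the broth. Carbon consumption must therefore be calculated from glucose plus gluconate.

That error, however, requires someone to interpret the loss as uptake. The technician needs only to know how much glucose is left. Her culture may well make gluconate, but a molecule that has been oxidized has stopped being glucose just as surely as one that has been eaten.

She should use the enzymatic assay. She can test filtered samples against standards as the culture grows, and harvest once the reading is below 0.5 mM.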